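Whatever a treatment cannot reach will seem to withstand it. Young kingfish often survive a brief bath in bacteria that are lethal when injected, probably because skin and mucus bar the way. A small tail cut, made under anaesthesia, reveals how susceptible they are.

Bacteria can enjoy shelter too. Inside tubing implanted in mice, they may survive an antibiotic that works when the tubing is split, probably because host tissue stops up the intact bore. Either result invites us to mistake protection for toughness.

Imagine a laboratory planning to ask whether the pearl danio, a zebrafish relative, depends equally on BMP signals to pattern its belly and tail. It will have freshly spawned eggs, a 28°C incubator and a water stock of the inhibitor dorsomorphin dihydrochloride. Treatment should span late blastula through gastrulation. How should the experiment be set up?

Once again, something stands between agent and target, and could mute the response. The egg's envelope, the chorion, is the counterpart of skin or tubing. An underdosed embryo might be hailed as an evolutionary departure.

Zebrafish should be dechorionated before receiving this salt, since at 10 μM it reportedly has far less effect otherwise, probably owing to poor entry. For their relative, that suspicion needs testing. Remove the chorions from half a clutch, cautiously trying the zebrafish recipe of 0.5 mg/mL pronase and three washes. On thin agarose, divide each half between 10 μM drug and water controls. If uncovered embryos show stronger dorsalization, use them for the species comparison.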